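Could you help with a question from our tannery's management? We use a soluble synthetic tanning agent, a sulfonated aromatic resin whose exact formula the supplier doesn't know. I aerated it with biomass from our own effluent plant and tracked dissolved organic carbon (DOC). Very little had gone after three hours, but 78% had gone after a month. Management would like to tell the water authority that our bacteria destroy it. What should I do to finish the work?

Please hold off on the word "destroy". Your early sample shows that the resin doesn't stick quickly, but it or its products may have bound to the biomass or vessel later. At present you can state 78% DOC removal, with the warning that sorption was not excluded and biodegradation may be much lower.

The key is to get oxygen consumption and carbon loss from one set of bottles.

1. Measure the resin's chemical oxygen demand (COD), which replaces theoretical demand when the formula is uncertain.
2. Collect fresh sludge, aerate it overnight and wash it. Try 100 mg/L solids with 30 mg/L resin carbon. You may use 100–500 mg/L, provided there are 2.5–4 mg solids per mg carbon.
3. Fill replicate airtight bottles for resin, sludge alone, a biodegradable reference, and resin plus reference to reveal toxicity. Fit each with a pressure sensor and a sodium hydroxide trap.
4. Allow headspace oxygen for the entire dose plus roughly 1–1.3 mg per mg solids, and verify that against your blanks.
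5. Hold them in the dark at a constant 22–25 °C for 28 days, taking DOC at both ends of the run.
6. Convert pressure loss to grams of oxygen with 32ΔPV/(8.314T), using pascals, cubic metres of headspace and kelvin.
7. Subtract the blank, divide by the COD of the dose and multiply by 100.
8. Require 60% for the reference by day 14, blanks no higher than 150 mg O₂/L, replicate relative standard deviation within 20%, and a final pH of 6.0–8.5. Lower the loading if blanks run high.

Give the authority the oxygen figure. Cell growth normally leaves it some 10–20 points under DOC removal. If it is below 60% and much further behind, analyse the solids for residues and test the resin's building blocks.

Evidence for this overestimate is limited and the sorption is inferred, so your resin may well pass. Mention that the procedure is unstandardized, applies to your own sludge, and cannot clear every component.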